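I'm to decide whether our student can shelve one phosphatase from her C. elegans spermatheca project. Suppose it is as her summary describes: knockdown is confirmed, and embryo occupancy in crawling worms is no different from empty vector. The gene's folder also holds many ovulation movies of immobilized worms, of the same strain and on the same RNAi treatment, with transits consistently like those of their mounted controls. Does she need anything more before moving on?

I would hesitate if the count stood alone. With gpb-2 RNAi, crawling worms score normally even though about half of transits fail after immobilization, so I want movies before excluding a gene. Here those movies are already in the folder. They cover the same strain and treatment, there are plenty of them, and they agree with the controls. With knockdown confirmed and both assays normal, another session would only repeat what we have. I'll tell her to record "no transit defect detected", cite both datasets, and start the next candidate.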